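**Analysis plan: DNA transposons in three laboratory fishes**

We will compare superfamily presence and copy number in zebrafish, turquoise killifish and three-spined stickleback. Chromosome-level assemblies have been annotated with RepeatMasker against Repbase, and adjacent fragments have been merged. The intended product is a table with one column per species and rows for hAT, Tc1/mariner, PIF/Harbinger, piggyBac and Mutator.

Families will be verified before any cell is filled, because a single misnamed consensus can contribute thousands of copies, and merging leaves the name unchanged. Mutator comes first, since zebrafish entries under that name have lacked transposase support.

We will align six-frame translations of each unverified consensus to independent, curated catalytic domains of its stated superfamily, requiring the catalytic triad and flanking motifs to correspond. Only passing families, and relatives sharing their termini and target site duplications, will be totalled. Cells without any will read "none confirmed", with raw hits footnoted and no claim of absence.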